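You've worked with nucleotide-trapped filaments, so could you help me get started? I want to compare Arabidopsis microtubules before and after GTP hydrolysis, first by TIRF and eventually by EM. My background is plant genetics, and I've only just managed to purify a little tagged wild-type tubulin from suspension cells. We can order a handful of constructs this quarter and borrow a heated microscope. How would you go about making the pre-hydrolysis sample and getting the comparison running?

I'd start with your wild-type tubulin and GMPCPP, a slowly hydrolysed GTP analogue, since that needs no new constructs. I have no bench experience of my own, and these starting conditions are mostly for animal tubulin.

1. Clarify the tubulin by cold ultracentrifugation. Incubate 10 to 20 µl at 3 to 5 µM in BRB80 with 1 mM GMPCPP, for ten minutes on ice and then an hour at 30 °C. Pellet and resuspend warm.
2. For TIRF, anchor biotinylated GMPCPP seeds and add 5 to 15 µM tubulin with 1 mM GTP at 25 to 30 °C. The extensions are your post-hydrolysis GDP lattice. Around 5% labelled porcine tubulin makes them visible, but confirm that the borrowed microscope does TIRF.
3. Order alpha-tubulin E254Q and E254N, checking the catalytic glutamate's position by alignment, plus a matched wild type. These trap real GTP in human tubulin, giving a check on analogue artefacts. Use inducible expression because toxicity is likely, and tag the mutant subunit to separate it from endogenous alpha-tubulin.
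4. Mix the purified mutants, starting at 20% Q and 80% N. Either alone, like E254A, assembles abnormally, probably because the lattice amplifies a repeated defect. That ratio is for human tubulin and may not transfer, so titrate 5 to 30% Q for straight growth at wild-type speed, then check that nucleation and protofilament number also match.
5. Confirm the bound nucleotide by HPLC, then compare lattice spacing and twist by cryo-EM in matched buffers. Leave out taxol and EB proteins, which change the lattice.

Rehearse with commercial porcine tubulin first, and snap-freeze yours in single-use aliquots so that none goes on learning the chambers.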